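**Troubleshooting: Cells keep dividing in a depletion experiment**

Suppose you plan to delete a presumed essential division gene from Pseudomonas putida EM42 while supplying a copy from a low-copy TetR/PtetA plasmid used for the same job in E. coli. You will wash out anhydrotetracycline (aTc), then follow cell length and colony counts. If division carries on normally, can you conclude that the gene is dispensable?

**Possible cause:** The protein may never run out. At least one TetR/PtetA cassette with good control in E. coli remains almost fully active without aTc in an EM42-derived strain. A low-copy plasmid does not prevent this. The picture is uneven across laboratories, with other Tet designs giving real induction in P. putida, so the cassette's name cannot settle the matter.

**Test:** Replace the division gene with GFP, leaving the rest of the plasmid unchanged. Use your parent strain, plus E. coli to confirm that the reagents work. Grow three independent transformants of each for 2 h with and without 0.5 µM aTc. Measure fluorescence, subtract each host's empty-vector value, and calculate induced over uninduced. Bright uninduced cells show that withdrawal cannot be trusted to stop expression. If the ratio is also about 1, the cassette is always on.

**Action:** Swapping or retuning the regulator is worth trying, though it may not cure the problem. Build the depletion strain only with a version that retests near background without aTc and bright with it.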